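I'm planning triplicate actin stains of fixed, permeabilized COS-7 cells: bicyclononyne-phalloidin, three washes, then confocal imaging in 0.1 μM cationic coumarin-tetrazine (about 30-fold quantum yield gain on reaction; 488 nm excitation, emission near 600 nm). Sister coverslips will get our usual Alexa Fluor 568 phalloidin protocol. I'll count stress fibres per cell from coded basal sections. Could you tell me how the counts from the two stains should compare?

Both stains find actin through phalloidin, so they should mark the same structures. The main difference is that you will image with unreacted dye still present, which raises the question of whether its glow could hide the thinner fibres.

The amounts argue against that. Free dye at 0.1 μM, with a roughly 30-fold lower quantum yield, is about as bright as 3 nM of product. Phalloidin sites in a stress fibre are, roughly, at tens of micromolar or more even after averaging over the confocal volume, so partial labelling still leaves a very large margin. The pinhole also rejects most light from the overlying solution. Some cationic dye may stick to membranes or nucleic acids, but fixed, permeabilized mitochondria have no potential to concentrate it, and faint patches are unlikely to conceal long, bright bundles in a basal section.

Once the click signal has developed and each stain has a suitable exposure, you should get essentially the same number of stress fibres per cell, within normal cell-to-cell and coverslip variation.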